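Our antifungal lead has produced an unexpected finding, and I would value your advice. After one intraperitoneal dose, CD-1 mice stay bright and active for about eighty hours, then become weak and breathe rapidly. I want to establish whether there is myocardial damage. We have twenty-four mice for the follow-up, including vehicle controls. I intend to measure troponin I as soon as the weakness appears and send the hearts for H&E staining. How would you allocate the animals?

Use six treated and six vehicle mice at about 24 hours, and the same numbers at about 48 hours. If more become available, add 6–8 hours.

Waiting for weakness risks a false negative. Troponin may surge while the animals are still active and clear before they sicken, despite lasting myocardial damage. H&E may miss that damage too.

You need both days because laboratories report conflicting durations, from a decline after 36 hours to continued elevation at 48. Treat this schedule as provisional, and test it with a time course for your antifungal.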